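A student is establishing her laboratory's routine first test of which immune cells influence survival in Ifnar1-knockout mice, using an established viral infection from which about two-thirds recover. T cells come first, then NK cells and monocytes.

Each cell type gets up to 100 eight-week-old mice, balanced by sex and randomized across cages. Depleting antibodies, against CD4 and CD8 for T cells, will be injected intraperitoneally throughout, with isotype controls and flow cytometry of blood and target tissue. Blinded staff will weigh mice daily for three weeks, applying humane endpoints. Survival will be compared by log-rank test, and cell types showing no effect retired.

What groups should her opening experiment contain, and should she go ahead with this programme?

With about two-thirds of mice recovering, we have room to see depletion either worsen or improve survival. The question is which comparisons would justify retiring T cells. CD4 and CD8 cells can cover for each other, through antibody help and direct killing, so single depletions could both look harmless. Conversely, removing only both together could hide a protective subset behind a damaging one. Her two antibodies let us test both possibilities.

Can she afford four groups? With 25 mice each, we could detect, as a rough estimate, a fall in survival from two-thirds to about a quarter. Modest effects, especially improvements, could escape us. That is reasonable for a first screen, where retiring a cell type means setting it aside as a major determinant of survival.

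Next we ask whether treatment does anything besides remove cells. Repeated injections bring stress and foreign immunoglobulin, but the isotype animals receive those too. Missing type I interferon signalling could increase reliance on T cells, but her question concerns these very mice. Depletion might wane or spare tissue cells, which her blood and tissue cytometry should reveal, using the usual noncompeting staining clones. Uninfected depleted groups would add little, since three weeks without T cells is unlikely to kill cleanly housed adults.

The later rounds could be less tidy, because NK and monocyte markers can appear on other cells. That bears on reagent choice and on following up a positive result, but it does not undermine the opening experiment.

I am fairly confident she should go ahead as planned. The opening experiment should contain four infected groups of up to 25 mice, including those needed for tissue cytometry: isotype control, CD4 depletion, CD8 depletion and combined depletion. NK cells and monocytes can then follow.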